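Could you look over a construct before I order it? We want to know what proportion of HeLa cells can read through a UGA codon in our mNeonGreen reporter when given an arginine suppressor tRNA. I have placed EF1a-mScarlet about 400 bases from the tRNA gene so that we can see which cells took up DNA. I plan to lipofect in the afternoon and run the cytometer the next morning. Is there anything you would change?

Order mScarlet on a second plasmid, and check the tRNA backbone for mammalian resistance cassettes too. Strong Pol II transcription on the same molecule can reduce Pol III output enough to shrink your readthrough population severalfold. You could easily miss this, because the red fraction and the intensity of the remaining green cells can both hold up. Reversing the marker is unlikely to help.

This has not been widely tested, so first compare tRNA alone, your combined design and the two-plasmid mixture. Match copy numbers, equalize mass with promoterless DNA, and judge each by the percentage of all live cells that turn green.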